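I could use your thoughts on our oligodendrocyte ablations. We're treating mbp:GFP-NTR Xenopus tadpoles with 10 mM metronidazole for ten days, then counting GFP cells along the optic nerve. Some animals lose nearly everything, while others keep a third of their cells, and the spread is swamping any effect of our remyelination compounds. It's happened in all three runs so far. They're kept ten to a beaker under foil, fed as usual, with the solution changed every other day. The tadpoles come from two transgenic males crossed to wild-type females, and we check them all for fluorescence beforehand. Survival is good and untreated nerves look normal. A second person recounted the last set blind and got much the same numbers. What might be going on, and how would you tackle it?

I'd first suspect differences in transgene expression. Your two males may differ in copy number, or one may carry several insertions that segregate among his offspring. All those tadpoles would pass a fluorescence check while making different amounts of nitroreductase. The blind recount makes scoring error unlikely.

These are the causes I'd consider, in order:

- If expression varies, residual counts should track father or starting brightness. Breed from the better male and select a narrow brightness range at fixed exposure.
- Stage and starting cell number may vary, since tadpoles sharing a beaker grow unevenly and keep adding oligodendrocytes. Match stage and size, and express loss against each animal's baseline.
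- Exposure may be marginal, especially if whole beakers differ. Dissolve the metronidazole completely, make it fresh, change it daily and keep volume and feeding consistent. I wouldn't go much above 10 mM because of toxicity.

Check your existing counts by beaker and father, if recorded. Then do one run with the two males' offspring separate, about 20 each, housed individually. Record stage, cell count and GFP intensity per cell beforehand, and recount the same nerve at days 5 and 10. Keep the poor responders in drug until day 14. Counts that are still falling argue for longer treatment, while a plateau in dim animals points to insufficient enzyme. Stain a few nerves for myelin too, because GFP counts miss cells that have silenced the transgene.

If the poor responders are bright but at earlier stages, their remaining cells may be newly matured, since the drug can't kill a cell before it switches on the transgene. That's only a possibility here, so look for cells at new positions, and if you find them, pilot a later stage when untreated nerves are adding fewer cells.

You can protect the compound experiments straight away by counting every animal at the end of ablation. Admit only those meeting a preset threshold, say 80% loss, and randomise them to compounds, balancing father and residual count. Analyse final counts with the post-ablation count as a covariate, and start with extra tadpoles to cover exclusions.

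If neither male gives uniform offspring, pilot ronidazole, which works at lower concentrations in zebrafish but will need a tolerance test in your tadpoles. Longer term, raise breeders from the best responders.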